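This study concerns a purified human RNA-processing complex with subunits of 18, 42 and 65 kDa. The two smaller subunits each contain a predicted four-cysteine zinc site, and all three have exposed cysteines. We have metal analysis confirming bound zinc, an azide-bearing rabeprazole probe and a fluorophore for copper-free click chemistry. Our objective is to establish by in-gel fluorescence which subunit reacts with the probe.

The target will be assigned only from reactions containing N-ethylmaleimide (NEM) throughout labelling. The adduct is a disulfide that uncapped thiols can cleave or transfer, so a sample blocked afterwards may show the wrong subunit. Zinc ligands mostly resist NEM yet remain reactive towards the probe.

We will add fresh NEM and 2 µM probe simultaneously to the complex in 50 mM Tris, 150 mM NaCl, pH 7.5, omitting reductants and chelators. After 10 minutes at room temperature, samples will proceed directly to click chemistry and non-reducing electrophoresis.

Because support for this approach is narrow and qualitative, we will compare 0, 1, 10 and 50 mM NEM. The primary analysis will use the lowest concentration yielding a sharp, selective band. Bands seen only without NEM will remain unassigned, since they could reflect transfer or an easily alkylated site.

An accepted signal must be absent with the non-activatable thioether probe and after reduction. We will confirm the site by mutating several ligands individually, as one may be dispensable. Occupancy will not be estimated, because NEM can destroy some sites.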